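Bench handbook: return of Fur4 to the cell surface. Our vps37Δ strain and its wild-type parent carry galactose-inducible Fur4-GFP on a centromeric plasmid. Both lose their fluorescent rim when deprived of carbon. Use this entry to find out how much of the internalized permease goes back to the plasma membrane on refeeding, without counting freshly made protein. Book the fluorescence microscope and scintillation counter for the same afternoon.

Keep cycloheximide out of the culture in which you measure recycling. Although it is the usual way to follow old protein, it leaves internalized Fur4 inside the cell, even in vps37Δ.

1. Induce with galactose for about 90 minutes, then give glucose for 20 minutes. This promoter shutoff is what limits new synthesis.
2. Measure radiolabeled uracil uptake to set the baseline.
3. Remove carbon for about 60 minutes, until the rim is gone, so that any return will be visible.
4. Refeed half the culture with glucose alone, and half with glucose plus 0.1 mg/ml cycloheximide. The first half measures recycling, and the second checks the drug's block.
5. Take images and uptake readings near 3, 10, 30 and 60 minutes to follow both location and function.
6. Report 100 × uptake / pre-starvation uptake, which allows for different starting activities.

Expect recovery only in drug-free vps37Δ. The parent delivers Fur4 to the vacuole, so it cannot be your positive control. The block is unexplained and rests on narrow evidence, so repeat the split for any other cargo or strain.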